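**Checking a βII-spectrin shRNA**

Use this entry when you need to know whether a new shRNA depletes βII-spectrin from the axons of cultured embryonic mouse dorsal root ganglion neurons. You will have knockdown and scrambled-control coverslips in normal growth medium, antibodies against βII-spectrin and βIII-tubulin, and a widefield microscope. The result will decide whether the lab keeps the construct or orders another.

1. Confirm the question. Claims of lattice protection with 10 µM jasplakinolide need both coverage and periodicity, because during NGF withdrawal these neurons keep the repeat but develop occasional spectrin gaps. Here you are asking only about depletion, so periodicity is unnecessary.

2. Co-stain both groups and select axons by tubulin, so that depleted axons are included.

3. Image with identical widefield settings, so that intensities are comparable.

4. Compare background-subtracted spectrin intensity along the axons with the scrambled control. This measures depletion directly, so accept or replace the construct on that result.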